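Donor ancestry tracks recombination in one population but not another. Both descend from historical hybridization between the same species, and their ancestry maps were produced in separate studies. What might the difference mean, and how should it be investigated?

I would first suspect a difference in methods or statistical power, since the maps come from separate studies. Ancestry callers, reference panels, marker density and window size all affect this correlation. Tracts are longer and easier to detect where recombination is low, which pushes it downward. For old, rare ancestry, this may erase or reverse a positive fine-scale correlation, depending on the caller and threshold. A significant result in one study and a nonsignificant one in the other also doesn't establish that the populations differ.

If the difference is real, admixture history is the best candidate. The usual positive correlation arises because recombination frees neutral donor DNA from linked deleterious alleles. It develops at broad scales first and finer scales later, so recent or continuing gene flow can obscure it, as can strong drift. Ancestry proportions matter too: selection against incompatibilities tends to remove the minor parent's ancestry, so the relationship can weaken or reverse where the donor contributed half or more. Selection itself may also differ, for example if donor alleles are useful in one habitat or mask recessive load in a small population.

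The quickest check is to put both ancestry maps on the same assembly, recombination map and callable regions, and compare them at scales of about 100 kb, 1 Mb and 5 Mb, ideally with a wavelet decomposition, since ordinary windows mix scales. Estimate the difference between correlations directly, with a block bootstrap, accounting for gene density and analysing sex chromosomes and known inversions separately. Prefer a pedigree map, since admixture can distort maps based on linkage disequilibrium.

If the contrast persists, run both datasets through the same two or more callers at matched depth and sample size, using posterior ancestry as well as confident tracts. Interpret only scales where the callers agree within each population, which may mean several megabases for old, rare ancestry. Callers can share biases, so treat negative fine-scale correlations as possible artifacts. Then estimate admixture timing and proportion, simulate each history with the same selection, and call ancestry on the simulated data. Only if that fails to reproduce the contrast would I argue for different selection or recombination landscapes. If raw data are unavailable, simulate each study's design to see whether the one reporting no relationship could have detected the other's effect.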